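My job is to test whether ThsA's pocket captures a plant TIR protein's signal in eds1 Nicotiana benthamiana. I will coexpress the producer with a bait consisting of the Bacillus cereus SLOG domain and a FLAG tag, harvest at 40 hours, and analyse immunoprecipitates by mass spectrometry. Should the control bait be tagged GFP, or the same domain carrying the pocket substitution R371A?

Most people would worry about the TIR protein triggering immune cell death, but that pathway needs EDS1, which these plants lack.

What makes me pause is using one substitution to remove one function, since others can go with it. A mutation that hinders BRAF kinase pairing, for example, also weakens drug binding. In full-length ThsA, R371A drains NAD+ and kills leaves, probably because the damaged sensor stops restraining the catalytic domain.

That requires a catalytic domain to unleash. My bait is just the sensor and a tag, and there is no other ThsA in the leaf.

I'll use R371A, then. It asks whether capture depends on the pocket, whereas GFP would only reveal general stickiness. I'll process both baits together and compare the signal recovered per amount of bait.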